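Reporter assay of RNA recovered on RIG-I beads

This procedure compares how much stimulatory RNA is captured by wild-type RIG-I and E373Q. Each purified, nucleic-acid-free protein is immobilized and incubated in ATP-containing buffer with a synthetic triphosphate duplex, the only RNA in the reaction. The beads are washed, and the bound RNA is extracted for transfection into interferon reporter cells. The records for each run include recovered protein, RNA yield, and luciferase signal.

These readings arise when one defined ligand binds to the beads and then activates the reporter cells' own RIG-I. In pulldowns from infected cells, E373Q yields nearly inactive RNA, apparently because it cannot release the abundant host RNA that competes with viral ligands. This reaction contains no host RNA, so recovered mass represents the intended ligand and the standard analysis applies.

1. Process beads without protein in parallel, because some duplex may stick to the support.
2. Subtract that blank and divide RNA yield by recovered protein, so that uneven bead loading is not mistaken for a binding difference.
3. Transfect equal fractions of the eluates alongside a dilution series of the starting duplex. The series converts luminescence into ligand amount and shows whether the reporter is saturated.
4. Subtract the blank from those amounts and normalize to protein. They should track the RNA yields, because both eluates contain the same molecule and should have similar activity per nanogram.
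5. Report the mutant-to-wild-type ratio as relative capture under these conditions. More recovered RNA here means more ligand bound.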